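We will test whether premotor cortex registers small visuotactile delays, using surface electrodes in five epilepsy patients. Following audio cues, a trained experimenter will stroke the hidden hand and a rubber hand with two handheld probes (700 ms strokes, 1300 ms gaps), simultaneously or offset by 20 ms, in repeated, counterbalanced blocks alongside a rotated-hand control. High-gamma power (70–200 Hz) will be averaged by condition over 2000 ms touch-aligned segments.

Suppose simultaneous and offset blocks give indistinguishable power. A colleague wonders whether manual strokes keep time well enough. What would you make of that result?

I start by comparing the intended offset with the precision of the person delivering it. Even a trained experimenter following audio cues will probably vary by roughly a few tens of milliseconds in when two probes make contact. That would hardly matter against a delay of half a second, but here the error is as large as the manipulation or larger. Two hands also tend to pull into synchrony, and cues 20 ms apart are difficult to act on separately. I would expect heavily overlapping delays in the two conditions, perhaps with almost the same mean. Repeating blocks can't recover an offset that was never delivered.

Would perfect delivery rescue it? The illusion generally tolerates delays up to roughly 200 to 300 ms, so both conditions should feel synchronous and produce similar ownership. Neurons might still register something the patient doesn't notice, but mean power over a whole 2000 ms cycle is almost unchanged when a response merely moves by 20 ms, and a brief mismatch response would be heavily diluted. A difference from the rotated hand would show that the electrodes detect an effect of posture or ownership, without validating the timing manipulation.

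So I think the colleague is right, and I would treat the result as uninformative about whether premotor cortex registers small delays. Most likely, the experiment compared two versions of effectively synchronous stroking, and it would give equal power whether or not that sensitivity exists. I would put contact sensors on both probes to measure the delays actually delivered. To test 20 ms, I would use motor-driven probes verified to within a few milliseconds, include graded offsets such as 0, 20, 50, 100, 300 and 500 ms, and examine time-resolved power around contact, with the longest delay serving as a positive control.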